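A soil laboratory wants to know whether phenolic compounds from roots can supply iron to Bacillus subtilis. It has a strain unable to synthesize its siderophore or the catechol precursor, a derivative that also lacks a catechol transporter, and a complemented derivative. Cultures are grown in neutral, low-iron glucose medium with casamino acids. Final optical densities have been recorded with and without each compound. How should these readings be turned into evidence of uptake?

Begin with what sets the yield. While iron is limiting, blank-corrected density is roughly proportional to the iron acquired, until it reaches a ceiling M set by other nutrients.

Let B be the growth supported by stored iron and other uptake routes, and T the growth supported by the test compound through the transporter. A third term, H, is needed because commercial casamino acids can contain catechol-like carriers that use the same transporter. In a simple additive model:

Parent without compound = min(M, B + H)

Parent with compound = min(M, B + H + T)

Mutant in either condition = min(M, B)

Two consequences follow. The parent can outgrow the mutant with no ligand added. Also, subtracting the untreated reading recovers T only below the ceiling. As B + H approaches M, even an excellent carrier gives almost no gain. Arithmetic cannot repair this, so H must be made small experimentally.

1. Test for H by growing washed parent and mutant without test compound, with and without casamino acids, each with and without about 20 µM FeCl₃. The effect is supported in staphylococci, and this Bacillus transporter may not recognize the material.
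2. Look for a supplement-dependent parent advantage that disappears when excess iron raises B to the ceiling. Confirm it by complementation. A gap that remains with iron suggests another defect.
3. Remove the source by omitting the hydrolysate. If M becomes too low, add the least purified amino acid mixture that gives good iron-replete growth, and repeat the check. Chelex targets metals and may leave the carrier behind.
4. Verify that both strains grow poorly unaided, both grow with excess iron, and a known usable catechol rescues only the parent.
5. Calculate each strain's gain as blank-corrected OD with compound minus that without it.

The parent's gain now approximates T. Assign it to the transporter if it shrinks in the mutant and returns with complementation.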